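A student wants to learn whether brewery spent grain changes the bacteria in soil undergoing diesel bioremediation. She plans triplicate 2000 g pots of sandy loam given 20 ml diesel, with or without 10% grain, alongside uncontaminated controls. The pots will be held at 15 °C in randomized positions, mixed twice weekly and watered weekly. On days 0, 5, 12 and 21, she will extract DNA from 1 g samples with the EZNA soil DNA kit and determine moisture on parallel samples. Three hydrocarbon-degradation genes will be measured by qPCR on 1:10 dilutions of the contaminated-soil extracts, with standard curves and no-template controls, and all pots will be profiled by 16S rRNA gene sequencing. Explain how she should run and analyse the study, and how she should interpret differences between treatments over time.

She should sample each pot just after mixing, randomise extraction batches and express gene copies per gram of dry soil. Grain or diesel could carry PCR inhibitors that mimic a treatment difference, but these would have to survive both a kit designed to remove them and a tenfold dilution, so appreciable bias is unlikely. Any DNA introduced with the grain will appear in the day 0 samples, which provide the baseline.

The pot is the replicate, giving three per treatment. She should analyse log gene abundance with treatment, day and their interaction as fixed effects and pot as a random effect. For sequencing, she should remove chloroplast and mitochondrial reads, then compare communities by ordination and PERMANOVA, keeping each pot's samples together when permuting treatments.

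Diesel-only pots compared with uncontaminated controls show the effect of diesel, while contaminated pots with and without grain show the effect of the amendment. If those communities diverge and degradation genes rise earlier or further with grain, she can conclude that grain changes the bacteria and increases their genetic potential to degrade hydrocarbons.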